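## CK2 inhibitors slow EPSP decay on their own

In hippocampal CA1 pyramidal cells, the casein kinase 2 (CK2) inhibitors TBB and TMCB lengthen the decay of EPSP bursts by roughly 20–40% within 20 minutes at 10 μM. TBB slows decay even when apamin blocks SK channels. Normalizing to a pre-incubated baseline hides this shift, and input resistance stays unchanged.

An M1 receptor agonist normally slows decay too. In TBB, it can appear to lose this effect while still roughly halving somatic SK current. The lost response alone therefore cannot show that SK inhibition requires CK2.

TBB may leave little room for further slowing. Alternatively, it may truly block M1 signaling to SK channels in spines.

## Measure SK current directly

For somatic questions, test CK2 dependence on apamin-sensitive current.

1. Incubate slices for at least one hour in vehicle, 10 μM TBB or 10 μM TMCB.
2. Record by perforated patch (80 μg/ml gramicidin) in 1 μM TTX and 10 μM XE-991.
3. Step from −50 to +10 mV for 100 ms, then return to −50 mV. Measure the tail current at baseline, in agonist, then in 100 nM apamin.
4. Subtract the apamin-resistant current. Compare the fraction remaining in agonist across groups, with confidence intervals. Blocking a required kinase should move this fraction toward 1.

This method has not been compared with spine measurements and cannot settle CK2's role at synapses.

## Check raw decay in your slices

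Results differ between labs, so check before relying on EPSPs. Before adding agonist, compare raw decay after inhibitor and matched vehicle incubation, keeping membrane potential and EPSP size similar. If decay is slower or the comparison is imprecise, treat a lost agonist response as inconclusive. If the confidence interval excludes a meaningful shift, normalized decay is suitable. This check detects the shift but cannot explain a lost response.

## Choose the readout

These effects are established in juvenile rat slices at room temperature, and other preparations need checking too. Slowing does not always remove the response: the agonist still prolongs EPSPs in TMCB.

If baseline decay is unchanged, keep the EPSP readout and confirm any block with a chemically unrelated inhibitor. Otherwise, measure SK current for somatic questions. For synaptic ones, suppress CK2 another way and repeat the baseline check. If that also slows decay, do not conclude from a lost response that CK2 is required.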